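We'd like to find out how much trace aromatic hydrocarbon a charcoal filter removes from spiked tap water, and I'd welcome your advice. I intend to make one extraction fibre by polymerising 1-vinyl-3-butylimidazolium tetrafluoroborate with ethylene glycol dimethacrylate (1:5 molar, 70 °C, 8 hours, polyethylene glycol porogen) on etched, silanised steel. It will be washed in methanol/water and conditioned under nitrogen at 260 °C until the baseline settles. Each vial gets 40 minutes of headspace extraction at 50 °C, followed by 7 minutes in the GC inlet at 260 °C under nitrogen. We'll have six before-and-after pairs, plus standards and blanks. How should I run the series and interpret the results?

Your peak areas reflect both the hydrocarbon in the vial and how well the fibre collects it, so a deteriorating coating could imitate removal. Could the inlet cause that? Your polymer is heavily cross-linked, the ionic component is essentially involatile, and conditioning at the same temperature under nitrogen clears residual monomer, porogen and labile material beforehand. Thirty runs add only three and a half hours of heating. To mimic substantial removal, the fibre would have to lose much of its capacity between adjacent vials, which is unlikely once the baseline has settled. Slight gradual drift is more plausible, and repeated standards will show it.

Carryover could work the other way, making filtered water look dirtier. Seven minutes at 260 °C should clear light and medium aromatics well, and a blank after your highest standard will confirm that. It would matter mainly if removal were nearly complete.

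Consider also what you'd see if the charcoal did nothing. The paired peaks should match, apart from evaporation or sorption onto tubing and housing. These losses can be noticeable with aromatics, so collect the before sample at the filter inlet, seal vials promptly, and pass spiked water through the empty housing once.

Your plan should work as it stands. Calibrate across the expected range, run each pair back to back, alternate which member goes first, and repeat a mid-level standard and blank after every two pairs. Keep volume, stirring and timing identical. Calculate removal for each compound as 100 × (1 − after/before) using calibrated concentrations, and report the mean and spread of the six pairs, alongside any empty-housing loss. If an after sample is below the quantification limit, report removal as greater than the corresponding value. With check standards steady to roughly 10–15%, you can read a clear drop as real removal by the filter.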